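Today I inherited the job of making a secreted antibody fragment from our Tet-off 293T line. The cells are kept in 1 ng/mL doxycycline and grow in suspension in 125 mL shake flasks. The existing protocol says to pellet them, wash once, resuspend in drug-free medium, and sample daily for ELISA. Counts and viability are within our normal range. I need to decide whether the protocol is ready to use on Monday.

The wash deserves a moment's thought. With adherent Tet-off 293T vector producers at this doxycycline level, I would simply drain and refill. Rinsing those cultures tends to reduce and scatter the week's yield, probably because it loosens a layer that has to survive repeated harvests.

My cells grow in suspension, though. There is no layer to loosen, and the length of the run does not depend on attachment. That concern gives me no reason to alter the protocol, so I will wash as written.

On Monday I will pellet the cells gently, remove the supernatant, and resuspend them in warm, doxycycline-free medium. After a second spin, I will bring them to our usual production density in fresh drug-free medium and return them to the shaker. I will recount at that point to check recovery and viability, as I would after any centrifugation. Then I will take the daily ELISA samples and harvest on the normal schedule.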